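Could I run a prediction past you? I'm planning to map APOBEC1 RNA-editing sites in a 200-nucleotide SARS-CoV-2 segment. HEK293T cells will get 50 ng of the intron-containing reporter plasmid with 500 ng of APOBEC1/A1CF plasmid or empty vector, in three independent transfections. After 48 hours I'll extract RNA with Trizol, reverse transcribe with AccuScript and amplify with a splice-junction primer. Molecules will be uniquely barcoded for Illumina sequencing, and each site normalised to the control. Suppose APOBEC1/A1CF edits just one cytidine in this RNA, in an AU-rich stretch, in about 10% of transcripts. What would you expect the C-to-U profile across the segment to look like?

Let's start with what the two arms share. Both have the same reporter sequence and go through the same extraction, reverse transcription and sequencing. Barcodes remove most PCR and sequencing errors, while transcription and reverse transcription errors remain, at very roughly one in ten thousand per base. Those should be similar in both arms and are far below 10%. They could make fold changes noisy where the control has very few counts, so we should plot the difference in edited fraction.

What might fail to cancel? APOBEC1 can also deaminate single-stranded DNA, and only one arm has the enzyme. The splice-junction primer excludes carried-over plasmid, but it would still amplify spliced RNA made from a damaged plasmid. A uracil in the template strand would give us G-to-A in the RNA. One in the coding strand would give C-to-U only after being copied, which is possible in HEK293T cells if the reporter has an SV40 origin.

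To rival our real site, though, that route would have to alter the same position in several percent of the expressed plasmids. The plasmid is mostly double-stranded, uracil repair is active, and hits should be spread over many cytidines, especially those following a T. As a rough estimate, we would expect well under 1% per site. That could lift the baseline slightly without producing a comparable peak. If small peaks needed explaining, we could sequence recovered plasmid.

So we should see one clear C-to-U peak at the cytidine in the AU-rich stretch, about 10 percentage points above the empty-vector control in all three transfections. Roughly nine in ten molecules will still read C there, and the rest will read T. The other cytidines should sit at or close to zero after subtraction, giving an essentially flat profile across the rest of the segment.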